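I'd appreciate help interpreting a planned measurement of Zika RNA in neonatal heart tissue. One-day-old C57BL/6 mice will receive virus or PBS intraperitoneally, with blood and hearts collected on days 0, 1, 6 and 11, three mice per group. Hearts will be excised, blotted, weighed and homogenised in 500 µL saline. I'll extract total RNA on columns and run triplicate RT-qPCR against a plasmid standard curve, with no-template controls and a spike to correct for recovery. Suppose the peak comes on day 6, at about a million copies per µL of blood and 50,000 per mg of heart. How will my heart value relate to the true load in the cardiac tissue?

Your heart value will overestimate the load in the cardiac tissue, possibly by so much that nearly all of the signal comes from blood. With these numbers, you couldn't conclude that the heart itself is infected.

The question is whether enough blood remains to matter. At a million copies per µL, it takes only 0.05 µL of blood per mg of heart to supply 50,000 copies, which is about 5% of the organ's weight. Blotting removes surface blood but leaves much of what is in the vessels and some in the chambers. As a rough estimate, an unperfused heart might be 5–15% blood, which would contribute 50,000–150,000 copies per mg. Your whole reading is therefore in the range expected from blood alone. The tissue could still be infected, but this measurement can't separate the two sources.

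Your controls don't resolve this. The PBS animals have no viraemia, the no-template wells detect reagent contamination, and the spike corrects for extraction losses. Triplicates only measure the combined signal more precisely.

I would collect the blood sample first, then gently perfuse with cold PBS under terminal anaesthesia, open the chambers and rinse them before weighing. Perfusion is often incomplete in pups, so measure haemoglobin in an aliquot of each homogenate and in the same animal's blood, using a method that distinguishes it from myoglobin. That lets you estimate the residual blood volume and subtract its viral RNA, although a small difference between two large numbers will be unreliable with three mice.

Compare the heart-to-blood ratio across your time points too. If heart RNA stays high on day 11 while blood RNA falls steeply, that would support a real tissue burden. For direct evidence, fix part of each heart for in situ hybridisation and look for viral RNA within cardiac cells.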